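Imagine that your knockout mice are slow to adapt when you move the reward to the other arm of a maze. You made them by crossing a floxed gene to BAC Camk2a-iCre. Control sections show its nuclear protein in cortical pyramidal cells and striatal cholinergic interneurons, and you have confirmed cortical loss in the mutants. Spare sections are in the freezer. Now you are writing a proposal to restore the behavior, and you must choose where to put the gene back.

You probably want to choose cortex. But this driver also recombines in some 80% of striatal cholinergic interneurons, so you have two candidate causes.

Get those sections out and co-stain for your protein and choline acetyltransferase, or ChAT. Count each per square millimeter in mutants and Cre-negative littermates. If striatal expression is mostly cholinergic and deletion is efficient, expect 80–90% fewer positive nuclei, even with normal ChAT density. That expectation rests on sparse evidence, so check ChAT cells in a reporter cross too.

If both populations have lost the protein, separate them. Delete the gene with viral Cre in cortex, delete it with ChAT-Cre in other mice, and ask which reproduces the maze deficit. Remember that ChAT-Cre also reaches cholinergic neurons elsewhere, including nearly all those in the basal forebrain. If they express your gene, you need a striatum-restricted manipulation or local rescue before blaming the striatum. Until then, your proposal should budget for restoring the gene in both cortex and striatal interneurons.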